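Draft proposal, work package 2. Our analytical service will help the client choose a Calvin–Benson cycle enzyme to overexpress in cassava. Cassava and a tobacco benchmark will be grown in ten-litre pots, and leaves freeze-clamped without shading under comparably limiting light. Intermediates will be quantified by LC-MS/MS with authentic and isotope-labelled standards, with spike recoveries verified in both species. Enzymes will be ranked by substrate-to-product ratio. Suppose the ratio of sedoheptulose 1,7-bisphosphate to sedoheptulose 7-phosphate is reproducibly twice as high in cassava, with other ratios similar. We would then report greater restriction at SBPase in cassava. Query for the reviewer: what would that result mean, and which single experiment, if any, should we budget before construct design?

Reading restriction from a substrate-to-product ratio works most cleanly in isolated chloroplasts, where both compounds share a compartment with the enzyme and turn over rapidly. Extending it to whole leaves assumes that most of each extracted compound belongs to that working pool. That is a reasonable approximation for tobacco, but nothing here establishes it for cassava.

I can set aside the obvious analytical problems. Freeze-clamping without shading protects pools that turn over in seconds, and comparably limiting light reduces differences in redox activation. Ten-litre pots should limit root restriction in young plants. Cassava's latex and phenolics could affect extraction or ionisation, but labelled standards and verified recoveries largely cover that. I would believe the measured amounts.

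Their location is less certain. Sedoheptulose 7-phosphate also belongs to the pentose phosphate pathway, and the bisphosphate can arise through side reactions of aldolase or phosphofructokinases. Outside photosynthesising chloroplasts, with no SBPase to remove it, it could accumulate. If half of cassava's bisphosphate sat in such a pool, the ratio would double while the enzyme saw exactly what it sees in tobacco. That would be reproducible and leave the other ratios alone, so neither feature reassures me.

An SBPase activity assay would measure capacity without explaining the ratio, and cassava transformation is too slow and costly to use as the check. Carbon labelling addresses the assumption directly, because working Calvin–Benson pools label within minutes while disconnected pools remain unlabelled. Even a confirmed difference would only nominate the enzyme, since a ratio does not measure control over flux.

I would report a higher whole-leaf ratio, with SBPase restriction unproven. An inactive pool is a real risk, though I cannot say it is probable. Before construct design, budget one ¹³CO₂ labelling time course in both species, running to about an hour at unchanged light and CO₂. Recalculate the ratio from the rapidly labelled pools, and nominate SBPase only if cassava's excess remains.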